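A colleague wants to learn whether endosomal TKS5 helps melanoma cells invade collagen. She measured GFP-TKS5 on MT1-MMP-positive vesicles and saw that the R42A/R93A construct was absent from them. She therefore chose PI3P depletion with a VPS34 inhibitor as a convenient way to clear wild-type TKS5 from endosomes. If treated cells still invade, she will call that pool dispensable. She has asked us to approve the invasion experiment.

The inhibitor may leave most of that pool in place, making continued invasion uninformative. Her double mutant loses MT1-MMP association as well as lipid binding. R42A alone removes detectable lipid binding with little loss of recruitment, while R93A abolishes association and recruitment despite largely intact lipid binding. She should test both single mutants for lipid binding, MT1-MMP co-immunoprecipitation and endosomal intensity, and measure how much TKS5 the drug displaces, since lipids may matter more at endogenous MT1-MMP levels. If the pattern holds, replacing endogenous TKS5 with R93A is the better invasion test.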